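A protein that we call dead may be merely weakened, and some responses need so little activity that they carry on regardless. Take the K78I mutant of the kinase LKB1. Put into tumour cells lacking the enzyme, it fails to slow growth, yet restores much of their gene expression. That function looks independent of kinase activity, but the truly inactive D194A mutant fails to restore it. Probably K78I's small remainder is enough.

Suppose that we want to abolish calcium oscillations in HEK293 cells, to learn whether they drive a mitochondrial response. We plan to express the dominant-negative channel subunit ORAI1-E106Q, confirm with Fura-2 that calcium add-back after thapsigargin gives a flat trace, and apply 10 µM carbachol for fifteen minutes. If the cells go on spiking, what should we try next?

Notice that losing one output is again our only evidence of inactivity, when another output may have a lower threshold. The add-back corresponds to growth suppression, and spiking to gene expression. Influx that Fura-2 cannot see probably refills the stores between spikes, so hunting for another channel could mean abandoning the right one. The match is imperfect, though. Our mutant must silence native subunits, so swapping alleles need not give us a D194A. E106A inhibits more strongly, but still only partly.

A pore mutant can thus flatten the add-back without stopping oscillations. How much survives depends on the cell, for E106Q largely silences HSG salivary cells. Our next experiment should put control, mutant and ORAI triple-knockout cells side by side in 2 mM calcium. Expect a few spikes at most from the knockout. Add 5 µM Gd3+ to the spiking mutants, and if they fall quiet, take residual entry as the likely explanation and use the knockout for the mitochondrial work.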